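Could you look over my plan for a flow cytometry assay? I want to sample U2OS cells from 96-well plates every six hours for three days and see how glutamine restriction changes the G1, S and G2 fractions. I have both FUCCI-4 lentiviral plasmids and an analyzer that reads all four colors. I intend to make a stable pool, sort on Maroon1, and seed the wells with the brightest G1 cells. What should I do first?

Interphase stage is encoded by Cdt1, SLBP and Geminin alone. H1-Maroon1 shows chromosome condensation, which your assay does not need, and its stable lentiviral expression can slow U2OS proliferation. Sorting on it could distort your baseline, whichever instrument reads the cells.

Start by removing it from the SLBP plasmid. Check the EcoRI sites on your map, digest, gel-purify the backbone, religate and sequence the junction. Because the remaining colors all oscillate, add neomycin resistance to that vector and hygromycin resistance to its partner. Package them separately, transduce with both, and select for four to seven days at doses set by kill curves.

Change your seeding gate too. At least 48 hours after splitting, display Geminin against SLBP, colored by Cdt1. Take Geminin-low cells with moderate SLBP and modest Cdt1. The brightest double positives are often quiescent or senescent, and could be mistaken for cells arrested by glutamine restriction.

Support for the histone effect is thin and its size is uncertain. Check your pool's doubling time against parental U2OS, and verify the gates by DNA staining.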